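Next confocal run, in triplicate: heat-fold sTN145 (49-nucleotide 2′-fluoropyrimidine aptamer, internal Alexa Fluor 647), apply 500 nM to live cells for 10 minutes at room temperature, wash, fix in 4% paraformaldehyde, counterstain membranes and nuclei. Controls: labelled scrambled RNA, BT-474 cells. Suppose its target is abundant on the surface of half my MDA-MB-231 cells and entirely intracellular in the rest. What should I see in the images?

The pattern depends on what the aptamer can reach while the cells are alive. A 49-nucleotide RNA is a polyanion of roughly 16 kDa and does not diffuse across an intact plasma membrane. It can bind exposed target, but not an intracellular pool. Because unbound aptamer is washed away before fixation, any permeability caused by paraformaldehyde comes too late to produce appreciable internal staining.

Endocytosis could move some bound aptamer inside and blur the surface pattern. However, most of the signal would have to be internalised to erase the rim, which is unlikely in ten minutes at room temperature. A few peripheral puncta are plausible, while fluid-phase uptake by surface-negative cells should be slight.

Nonspecific staining at 500 nM is another possibility, particularly in damaged cells, which admit oligonucleotides and can become bright throughout. In a healthy culture these should be occasional cells, far short of half the population, and they would also appear with scrambled RNA. General surface sticking would have to rival binding to an abundant target to hide the difference, and the same control would reveal it.

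The images should therefore show two populations. About half the MDA-MB-231 cells should have a far-red rim, possibly patchy, overlapping the membrane stain in mid-cell optical sections, with little cytoplasmic or nuclear signal. Thin, flattened edges may look filled because the upper and lower membranes fall within one section. The other half should show normal membrane and nuclear counterstains but Alexa Fluor 647 signal near background, making them indistinguishable from cells that lack the target altogether. Scrambled RNA should give little signal, as should BT-474 cells provided they lack surface target. The stained fraction reports the cells displaying accessible target, even though all the MDA-MB-231 cells express it.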